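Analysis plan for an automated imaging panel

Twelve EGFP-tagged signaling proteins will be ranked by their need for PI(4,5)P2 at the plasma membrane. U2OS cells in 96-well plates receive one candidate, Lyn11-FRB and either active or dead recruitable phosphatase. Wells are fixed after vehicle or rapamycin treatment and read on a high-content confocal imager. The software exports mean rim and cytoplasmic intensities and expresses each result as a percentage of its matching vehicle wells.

No candidate will be ranked until its starting localization has been checked. Lyn11-FRB can itself reduce membrane association, and it is present in both vehicle and dead-enzyme wells. A largely displaced protein could therefore score as unresponsive. Evidence for this effect is narrow, so each candidate will be assessed individually.

We will add untreated wells containing candidate only, candidate plus anchor, the full system, and free EGFP, with equal total DNA, expression range and incubation time. We will compare L = 100 × rim/(rim + cytoplasm) directly, without conversion to percent of vehicle. Free EGFP defines complete release.

Candidates whose L is unaffected by the anchor and well above that floor will be ranked as planned. Those whose L falls will be marked unresolved.

All weak responders and nonresponders will be retested without anchor after approximately 14 hours of constitutive 5-phosphatase IV expression, alongside inactive-enzyme and candidate-only wells. Separate wells must show PI(4,5)P2 reporter release and phosphatidylserine reporter retention. Loss specific to active enzyme will count as support for dependence, without establishing direct binding.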